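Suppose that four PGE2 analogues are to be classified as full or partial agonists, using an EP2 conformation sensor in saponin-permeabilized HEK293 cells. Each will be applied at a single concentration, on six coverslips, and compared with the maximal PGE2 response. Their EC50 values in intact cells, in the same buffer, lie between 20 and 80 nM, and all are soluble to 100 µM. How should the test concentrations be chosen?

Comparing efficacies requires saturation, and here the only guide to saturation comes from cells in a different physical condition. Whenever a constant is carried between preparations, it may have depended on something that was left behind. If binding weakens, incomplete occupancy looks just like a limited ability to activate.

Ten times the intact EC50 would ordinarily give 91% of an analogue's maximum. After a five- to tenfold loss of potency, it gives only 50 to 67%, and a full agonist would be classed as partial.

Prostanoid sensors, EP2 included, can show a loss of this size after permeabilization, and in membranes the allowance should be 10- to 30-fold. This is an unexplained observation, which matching the buffers does not prevent. Since laboratories disagree about it, the shift must be measured locally.

First run each analogue, and PGE2, at eight half-log concentrations from 0.3 to 1,000 times its intact EC50, in both permeabilized and intact cells. For the weakest analogue this means 24 nM to 80 µM, which is within its solubility. Then choose, for the six coverslips, a concentration on each compound's plateau in permeabilized cells. Leave unclassified any analogue whose response is still rising at the highest dose.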